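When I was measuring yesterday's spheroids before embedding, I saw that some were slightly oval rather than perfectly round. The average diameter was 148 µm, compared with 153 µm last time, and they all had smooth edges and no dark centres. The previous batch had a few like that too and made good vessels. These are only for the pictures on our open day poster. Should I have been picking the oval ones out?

No, there was no need to pick them out. Slightly oval spheroids are normal, and smooth edges with no dark centres are just what you want to see. The difference between 148 and 153 µm is only about 3%, which is well within ordinary batch variation, and your last batch has already shown that a few ovals can make good vessels. The ones worth leaving out are those that are falling apart, very dark or fused into large clumps.

Carry on with your usual feeds and choose the best-looking ones when you take the pictures. Once they have sprouted, you will probably struggle to tell which started out oval. It is worth photographing them on a few different days, because the most attractive stage often comes when the branches are long but haven't yet tangled with their neighbours. Look for a spheroid sitting on its own, away from bubbles and the edge of the well, with most of its sprouts in one focal plane.

For the poster, a low-power view with a 4x or 10x objective usually shows the whole network well. If the branches run through the depth of the gel, take a short z-stack and combine it, using a maximum projection for fluorescence or focus stacking for brightfield. Save at full resolution and aim for about 300 dpi at the printed size. Fluorescent vessels on a black background catch the eye from across a room, but a clear phase contrast image works nicely too.

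If you can, take a quick picture today while they are still compact, so you can show a before and after pair at the same magnification. Add a scale bar and a familiar comparison for visitors, such as that each ball of cells started out about twice as wide as a human hair.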